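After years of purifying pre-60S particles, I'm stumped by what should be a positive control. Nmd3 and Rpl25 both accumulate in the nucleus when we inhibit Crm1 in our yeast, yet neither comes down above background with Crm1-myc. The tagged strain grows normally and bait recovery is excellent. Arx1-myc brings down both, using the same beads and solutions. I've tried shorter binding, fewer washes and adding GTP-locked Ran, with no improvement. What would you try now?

I'd change the buffer. Standard Tris/acetate/magnesium/Triton buffers suit factors like Arx1 but can leave Crm1 without its pre-ribosomes.

Lyse in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.5% NP-40 Alternative, with protease inhibitors. Dilute to 0.2% detergent for binding and washes. Added Ran is unnecessary. It's unclear which ingredients matter, so test the whole recipe against yours on one split culture, with untagged controls. Keep magnesium for gradients and structural work, since particles may not stay intact in EDTA.

If that fails:

1. Crosslink cells with 0.1, 0.3 and 1% formaldehyde for 10 minutes, quench with glycine, and purify alongside a crosslinked untagged strain. Reverse the crosslinks before blotting. Check the clearing pellet too, since particles caught at pores may sediment.
2. Trap the intermediate in vivo with Nmd3 carrying a supraphysiological, high-affinity NES. Express it inducibly, since stalled export is toxic.
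3. Reverse the pulldown, using Nmd3 or Arx1 and blotting for Crm1. This avoids sampling all of Crm1's other cargoes.

Also blot your existing Ran-supplemented eluates for Ran, and test binding to a strong NES reporter. If neither binds, check nucleotide loading and try moving the tag, as the antibody could interfere despite normal growth. Leave leptomycin B out of these preps, because it blocks the NES groove.

My fallback would be reconstitution on Arx1 particles with micromolar recombinant Crm1 and GTP-loaded Gsp1, using GDP as the control.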